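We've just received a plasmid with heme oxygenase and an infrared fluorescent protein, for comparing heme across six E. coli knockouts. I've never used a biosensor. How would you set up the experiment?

I'd run a plate reader comparison, after a wild-type pilot to choose induction conditions. Heme oxygenase converts heme to biliverdin, which makes the protein fluoresce, so the signal reflects accessible heme. Induce gently, because the reporter consumes heme, and aerate well, because it needs oxygen.

Grow three independent transformants per strain, with empty-vector controls for background, and repeat on three days. Use black, clear-bottomed plates, follow OD600 and fluorescence (roughly 685 nm excitation and 715 nm emission, if your reader reaches that far), and compare background-subtracted fluorescence per OD at matched density.

Include wild type with 1 mM ALA as a high-heme control, and each strain with about 25 µM biliverdin to flag differences in reporter expression. Confirm hits by pyridine hemochrome and porphyrin fluorescence (subtracting an unheated blank) in plasmid-free strains, remembering that both measure total heme. The reporter may disturb strains unequally, even reversing a difference, and uninduced cultures are no substitute because promoters can leak.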